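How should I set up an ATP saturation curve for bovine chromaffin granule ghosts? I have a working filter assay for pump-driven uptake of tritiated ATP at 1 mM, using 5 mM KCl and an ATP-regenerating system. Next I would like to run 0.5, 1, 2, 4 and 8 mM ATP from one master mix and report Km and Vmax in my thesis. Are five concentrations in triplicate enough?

Run a chloride titration at each of your five ATP concentrations. Uptake rises and then falls with chloride, and the peak moves upward roughly linearly with ATP across your range. Your 5 mM KCl suits 1 mM ATP, but at 4 to 8 mM ATP a better first guess is 10 to 20 mM. One master mix would leave the upper points underactivated, which can resemble saturation however many replicates you run.

1. Check that your regenerating system is creatine phosphate with creatine kinase. The pyruvate kinase system requires phosphoenolpyruvate, which halves uptake at only about 20 µM.
2. List all anions, including those from pH adjustment. Roughly 3 mM sulfate or phosphate costs half the uptake. Use magnesium acetate, for which 5 mM works at 1 mM ATP.
3. For every ATP level, prepare 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM chloride. Keep total salt constant with potassium acetate or gluconate.
4. Subtract a concanamycin blank for every combination, since some 40% of the signal can be independent of the pump.
5. Find the peaks and fit optimal chloride = a + b × [ATP], using the line only between 0.5 and 8 mM. Curves scaled to their own maxima should move rightward as ATP increases.
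6. Follow membrane potential with oxonol V. Expect most of the signal to persist where high chloride has eliminated uptake. Lost potential does not explain that decline, and ammonium or nigericin will not repair it.
7. Include potassium acetate plus nigericin without chloride. Substantial uptake should remain, as chloride is a regulator and is not essential.

Report uptake at each optimum, and label any Km from a fixed-chloride series with that chloride concentration. The reason for the shift is unknown and could involve free magnesium, so calculate that for each mixture too.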